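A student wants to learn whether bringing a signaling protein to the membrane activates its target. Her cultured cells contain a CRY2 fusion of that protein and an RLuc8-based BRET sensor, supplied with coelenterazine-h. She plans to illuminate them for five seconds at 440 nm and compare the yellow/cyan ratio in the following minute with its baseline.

**Would a higher ratio demonstrate activation?**

No. Light near 440 nm can reversibly dim RLuc8/coelenterazine-h for up to about two minutes. Cyan falls proportionally more than yellow, so the ratio rises even without signaling.

**What stimulus should she use?**

She should start with one narrowband 490 nm pulse lasting 100 ms, at about 55 µW/cm². Although off peak, this can activate CRY2 while sparing the reporter.

**How can she verify this, given limited evidence across setups?**

She should pulse sensor-expressing cells lacking CRY2 identically, with substrate present. Their ratio should remain flat.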